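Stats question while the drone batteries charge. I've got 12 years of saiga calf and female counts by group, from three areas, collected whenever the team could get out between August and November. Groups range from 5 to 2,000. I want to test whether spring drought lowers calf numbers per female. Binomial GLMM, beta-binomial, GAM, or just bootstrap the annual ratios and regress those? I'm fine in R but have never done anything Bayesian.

I'd use a beta-binomial GLMM in glmmTMB, which needs nothing Bayesian. It allows for variation among groups, so a herd of 2,000 won't swamp the rest as it would in a plain binomial. Model calves as a share of calves plus females, because saiga often twin and calves can outnumber females. The odds are then calves per female.

1. Choose one drought index and window before looking at results, such as March to May SPEI. Standardise it, day of year and log group size.

2. Fit glmmTMB(cbind(calves, females) ~ drought + area + day + logsize + (1|year) + (1|year:area), family = betabinomial, data = d). The random effects matter because your replication for drought is 12 years, or at best 36 area-years, however many groups you counted.

3. Keep date in even if it is nonsignificant, so its uncertainty carries into the drought estimate. Calves die and become harder to tell from females through autumn, but the observed ratio could also rise if mothers join visible groups later than other females. That is only a possibility in saiga, so let your data set the direction. Plot survey date against drought and year, because uneven timing could mimic or hide an effect. Also refit without group size, which drought may itself change.

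4. Check residuals with DHARMa, including autocorrelation across years. If spread changes with group size, add dispformula = ~ logsize. If the year:area variance collapses to zero and upsets convergence, drop that term.

5. Report the exponentiated drought coefficient with its interval, ideally from a parametric bootstrap given so few years. A value of 0.85 means 15% fewer calves per female per standard deviation of the index. Flip SPEI's sign first so that higher means drier.

6. Refit leaving out each year in turn, particularly any die-off year. Only a fairly large effect will be detectable, so a wide interval spanning no effect is inconclusive.

A GAM is only worthwhile if the seasonal pattern is clearly curved, and splines::ns(day, 3) handles that within this model. Regressing annual log ratios on drought is a good cross-check, and my fallback if the GLMM won't fit, provided survey dates and area coverage were similar among years.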